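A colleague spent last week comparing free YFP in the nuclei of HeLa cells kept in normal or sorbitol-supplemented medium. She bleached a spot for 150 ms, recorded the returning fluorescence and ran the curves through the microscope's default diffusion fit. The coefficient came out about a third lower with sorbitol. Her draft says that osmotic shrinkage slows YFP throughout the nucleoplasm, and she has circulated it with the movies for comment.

Refit before making that claim, simulating the real bleach duration and imaging delay within each nuclear outline. A few percent of slow molecules would bleach disproportionately and could depress a single fitted coefficient without any change in fast diffusion. Evidence for such a pool varies between labs, so check these cells. Fit one component per medium first, tail included, and examine the early residuals averaged across nuclei. Add a slow pool only if it removes a reproducible mismatch. Then compare the fast coefficient and slow fraction separately, resampling independent experiments for uncertainty.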